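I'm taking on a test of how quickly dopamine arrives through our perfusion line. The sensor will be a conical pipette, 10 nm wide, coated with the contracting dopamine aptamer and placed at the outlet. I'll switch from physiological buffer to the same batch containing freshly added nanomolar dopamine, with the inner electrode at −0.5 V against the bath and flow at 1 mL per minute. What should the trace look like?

A conductivity jump at the switch is the familiar artefact, but both solutions come from one batch and nanomolar dopamine adds negligible salt.

Before sketching a step, I need to consider that my one number depends on two properties of the coating, and binding may move both. Two real changes can hide each other if I happen to watch under conditions where they have opposite signs.

As the aptamer contracts, its charge becomes denser and the pipette rectifies more. Negative bias is the high-current side for a DNA-coated tip, so this enlarges my current. But ions probably move more slowly in the tightened layer, which takes the gain away again. I should expect a nearly level trace, even as dopamine reaches the tip. I could easily blame the tubing for swallowing it, or throw out a sound sensor.

On the low-current branch, denser charge and poorer permeability both reduce the current, so that is where I need to record. I'll first run a full sweep and check that the positive current is roughly a third of the negative in magnitude, as it should be after coating. Next I'll calibrate fractional change near +0.5 V and choose a dopamine concentration inside the observed working range. Then I'll run the perfusion test at +0.5 V, looking for arrival as a fall in current, perhaps around 10% near the top of that range.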